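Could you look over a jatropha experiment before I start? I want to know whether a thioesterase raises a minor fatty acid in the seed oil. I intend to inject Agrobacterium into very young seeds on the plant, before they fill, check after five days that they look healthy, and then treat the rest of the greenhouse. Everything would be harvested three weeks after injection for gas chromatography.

A quick look at five days could approve a treatment that ultimately kills nearly every seed. In IN15 castor at 26°C with strain AGL1, about half the youngest seeds are still alive then, yet injection 20–30 days after pollination makes nearly all abort within 20 days. Injection at about 40 days works better, though half or slightly more are still lost.

Those ages may not transfer to jatropha, so check stage and survival first. Tag flowers, and compare full injection, medium alone and no injection in young seeds and in older ones still making oil. Score abortion for 20 days. Choose a stage that leaves enough survivors, then divide the samples you need by the product of the survival and expression fractions.

Your lone harvest could also wrongly dismiss the gene. With the elongase LfKCS under the glycinin promoter in castor, a trace fatty acid's early rise can disappear by day 20, although your construct may behave differently. Once the stage is settled, harvest at 5, 10 and 20 days, confirm expression, and compare with age-matched empty-vector controls.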